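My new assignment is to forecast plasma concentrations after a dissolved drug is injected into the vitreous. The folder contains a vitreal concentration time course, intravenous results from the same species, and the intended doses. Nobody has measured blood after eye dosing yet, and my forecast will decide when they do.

It is tempting to join the two datasets end to end, but neither measures the journey from vitreous to circulation. If that step is about as slow as vitreal elimination, a small molecule I expect to peak at 2 hours might peak at 10–24.

What I need is one extra compartment. It fills at the vitreal rate constant, k1, and empties into plasma with an unknown constant, k2. For planning, I'll sweep k2 from k1/3 to 3·k1. With fast systemic elimination, k5, the peak falls near ln(k2/k1)/(k2 − k1) + 1/k5, with the first term becoming 1/k1 for equal rates.

Can I count on a delay? No, the reports are mixed, and some drugs peak long before one vitreal half-life has passed. I'll simulate the direct route too and let the samples decide. That means dense coverage from the first hour through three vitreal half-lives, plus a tail to six.

Once plasma results arrive, I'll fit k2 while keeping the independently measured rates as they are. I'll retain the extra compartment if it better explains the climb, maximum and decline.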